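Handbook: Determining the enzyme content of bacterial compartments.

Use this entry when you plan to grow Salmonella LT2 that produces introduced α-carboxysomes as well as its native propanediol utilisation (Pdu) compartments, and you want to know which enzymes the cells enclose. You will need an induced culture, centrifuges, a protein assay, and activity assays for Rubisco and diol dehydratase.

1. Portion the culture into two before lysis. This is a sensible way to start both preparations from matching cells.

2. Apply the standard carboxysome protocol to the first portion, from sonication through to the 40% sucrose fraction. This recovers Rubisco activity but no detectable diol dehydratase activity.

3. Apply the standard Pdu protocol to the second, from B-PER II lysis through the 20,000 × g pelleting, wash and final clarification. This supplies the diol dehydratase activity that step 2 misses, but no detectable Rubisco activity.

4. Keep the two workflows distinct throughout, since recovery of both populations from a common lysis or combined protocol is not established.

5. Measure both enzymes in each sample at equal protein. The comparison reveals what either workflow under-reports.

6. Do not let microscopy or a shell blot replace step 5. Both samples contain carboxysome shell proteins and intact polyhedra of similar size, so each looks complete alone.

7. Enter all four results in your notebook, and reject any claim of an unencapsulated enzyme that rests on the other compartment's protocol.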